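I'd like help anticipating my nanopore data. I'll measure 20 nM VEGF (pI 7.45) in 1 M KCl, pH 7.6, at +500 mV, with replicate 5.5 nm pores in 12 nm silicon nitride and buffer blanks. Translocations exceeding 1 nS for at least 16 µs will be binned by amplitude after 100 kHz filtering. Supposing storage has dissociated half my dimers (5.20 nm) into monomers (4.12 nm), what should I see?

Blockade depth mainly reflects displaced electrolyte. The stated diameters give a dimer twice the monomer's volume. Rough estimates are 15 nS for the open pore, 2 nS for monomer blockades and 4–5 nS for dimers, with tight confinement potentially deepening both.

Collisions at the mouth could mimic monomers, but they would need to block about 2 nS for at least 16 µs. Glancing encounters are generally shallower and much briefer, so most will be rejected. Undissociated VEGF provides the check: it should give mainly the deep population, with any collision tail near threshold. Dwell times that shorten with voltage would support passage.

Missed events matter more for counting. VEGF is nearly neutral here, so electro-osmosis probably drives much of the capture, and unhindered transit takes roughly a microsecond. Recorded events will be the minority slowed by confinement or wall interactions, probably favouring dimers. This distorts proportions without greatly moving well-resolved amplitudes.

The expected result is two amplitude populations, the deeper roughly twice the shallower or somewhat more, both absent from blanks. The sample contains two monomers per remaining dimer, but peak areas need not be 2:1, so estimating the dissociated fraction requires calibration with known mixtures.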